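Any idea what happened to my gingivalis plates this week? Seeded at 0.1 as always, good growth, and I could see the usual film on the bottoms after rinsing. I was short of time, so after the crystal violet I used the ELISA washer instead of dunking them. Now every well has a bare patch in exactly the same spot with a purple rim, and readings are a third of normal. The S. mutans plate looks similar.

The ELISA washer almost certainly stripped the film. A bare patch in the same spot in every well matches the position of the dispensing jet or aspiration pin, and the purple rim is the biofilm it missed. The film was there before staining and S. mutans shows the same pattern, so there is no reason to change your cultures or seeding.

I'd repeat both plates and leave these readings out. You can't scale them back up, because weak and strong films will have lost different proportions. For the repeat, go back to dunking:

1. Tip off the crystal violet into your stain waste.
2. Lower the plate at an angle into a tub of water, letting the wells fill gently, then tip it out. Use your usual number of rinses, typically three.
3. Blot upside down on paper towel and let it dry.
4. Check that the films are intact, then solubilise and read as usual.

If you want to use the washer in future, test it on a spare biofilm plate first. Run a few columns with aspiration only and others with the full cycle. A hole after aspiration alone means the pins are too low or the suction too strong, while damage only after the full cycle points to the jet. Raise the pins a couple of millimetres, choose the slowest dispense rate, aim at the wall if possible, and turn off bottom washing and crosswise aspiration. Compare it with a dunked plate before switching, as some washers can't be made gentle enough. Fixing with methanol for 15 minutes before staining can help the film hold, though it may shift readings relative to your earlier data.

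Next time you're rushed, line up three tubs of water so the dunking takes about a minute, then leave the plates to dry in the dark. Once stained, rinsed and dry, they can wait several days before you solubilise them. Give the washer a good flush too, before someone's ELISA turns purple.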